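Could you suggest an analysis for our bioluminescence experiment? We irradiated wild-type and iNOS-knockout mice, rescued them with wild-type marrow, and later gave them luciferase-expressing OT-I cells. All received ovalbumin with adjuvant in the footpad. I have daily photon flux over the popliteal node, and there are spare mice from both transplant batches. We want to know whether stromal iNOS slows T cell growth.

The standard analysis reads photon flux as proliferation, but light also depends on how many precursors the node collected. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes even though intact knockouts trap normally. A gene that restrains growth could then appear to promote it.

Your camera cannot see unlabeled lymphocytes, so use the spare mice for cell counts.

1. Set up immunized and unimmunized animals for both chimeras and both unirradiated genotypes, all given OT-I cells.
2. Harvest popliteal nodes before effectors leave, and count total, bystander and OT-I cells.
3. Within each group, divide immunized by unimmunized geometric mean cellularity. Repeat for bystanders.
4. Compare swelling through the group-by-immunization interaction on log counts, with confidence intervals.

Read flux as expansion only if swelling is comparable, and check that intact knockouts shift in the same direction. If knockout hosts stay near a ratio of one while controls swell, report the stromal role as unresolved. Evidence for this defect is thin and comes from infection, so these counts must establish whether it affects your model.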